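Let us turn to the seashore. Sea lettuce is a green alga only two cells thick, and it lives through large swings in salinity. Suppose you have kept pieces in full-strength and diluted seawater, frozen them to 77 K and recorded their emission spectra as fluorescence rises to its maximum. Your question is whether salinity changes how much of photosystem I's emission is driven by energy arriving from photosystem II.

The customary move is to pick a long wavelength, call it PSI, and divide its Fv/Fm by that at 690 nm. The trouble is that PSII shines there too, and its light looks just like transferred energy.

Picture a hill standing on a long, gentle slope. The hill is PSI, and the slope is PSII's tail. Walk too far and you run out of hill, while the slope carries on. In leaves, your purest view of PSI comes near 750 nm, and it deteriorates after that. That figure rests on a few flowering plants, so let the alga tell you its own.

For each salinity, plot Fv/Fm, which we call R, from 730 to 780 nm. PSII light pushes R upwards, so read PSI at the lowest point.

Now account for the slope beneath your feet. With your Fm spectrum, write PSII's share as γ = (a + bλ)/Fm(λ). Fit R = γR690 + (1 − γ)RI for a, b and RI, the value for PSI alone. Make sure the curve follows your dip and RI sits below all your points. Only then compare spillover, using S = (R/R690 − γ)/(1 − γ), and show how it changes for γ between 0 and 0.20.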